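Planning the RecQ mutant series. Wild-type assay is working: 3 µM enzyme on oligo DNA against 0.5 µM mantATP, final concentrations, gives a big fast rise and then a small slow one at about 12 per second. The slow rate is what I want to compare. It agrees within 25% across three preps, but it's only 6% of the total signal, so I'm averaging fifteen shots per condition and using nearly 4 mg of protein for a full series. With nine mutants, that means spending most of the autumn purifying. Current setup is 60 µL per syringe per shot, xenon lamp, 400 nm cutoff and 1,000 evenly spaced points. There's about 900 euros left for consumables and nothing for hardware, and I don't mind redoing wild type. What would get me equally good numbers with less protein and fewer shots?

First measure mantADP's Kd for wild type on DNA. Unless it's well below 3 µM, the fluorescence drop on product release may cancel much of your slow rise. If so, try more enzyme with fewer shots, or an analog whose diphosphate binds tighter. Deac-aminoATP is a candidate (436 nm excitation, 455 nm cutoff), but check product affinity and turnover, and use one analog throughout.

Also try 3′-mant-2′-deoxyATP on wild type, since your slow phase could reflect mantATP's mixed isomers. If it survives, optimize as follows.

1. With mant, try exciting at 280 to 295 nm. Energy transfer from tryptophan may enlarge the slow phase.
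2. Record for about 0.5 seconds with logarithmic or split sampling and oversampling enabled.
3. Try 0.75 µM nucleotide for more signal with enzyme still in fourfold excess, checking that the rate holds.
4. Test 40 µL shots if your instrument permits, and minimize priming losses.
5. Screen mutants at two saturating concentrations, reserving full series for interesting ones.

Stop averaging once the fitting error is around 10%, since your 25% variation between preps then dominates.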